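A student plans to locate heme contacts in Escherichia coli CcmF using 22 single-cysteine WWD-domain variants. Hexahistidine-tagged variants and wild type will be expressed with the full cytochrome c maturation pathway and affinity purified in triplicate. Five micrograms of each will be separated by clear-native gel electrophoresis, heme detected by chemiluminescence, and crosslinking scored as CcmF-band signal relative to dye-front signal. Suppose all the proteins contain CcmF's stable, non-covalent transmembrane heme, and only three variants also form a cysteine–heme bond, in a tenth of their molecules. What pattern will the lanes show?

Every lane, including wild type, will show a strong heme signal at the CcmF band and relatively little at the dye front. The three crosslinking variants are unlikely to stand out.

The score only reports crosslinking if heme that is not bonded to the protein leaves it during the run. Could heme stay with CcmF without a bond to the introduced cysteine? Here it will, because clear-native electrophoresis keeps the protein largely folded, with its stable transmembrane heme still inside. All 23 proteins therefore carry roughly one heme per molecule into the band.

A crosslink at the WWD domain in a tenth of the molecules raises that to roughly 1.1 hemes. A difference of about 10% is comparable to ordinary variation in loading, heme occupancy and chemiluminescent detection, so triplicates are unlikely to resolve it. Dividing by a faint, variable dye-front signal adds further noise, and a high ratio could simply mean that a variant holds its non-covalent heme more tightly.

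The student should use denaturing SDS-PAGE, avoiding boiling, which can aggregate this membrane protein. Most non-covalent heme will then run to the dye front, while bonded heme stays with CcmF. Wild type will define any residual retention, and variants reproducibly above that level will be crosslink candidates, which can be confirmed by checking that their heme resists acidified acetone extraction.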